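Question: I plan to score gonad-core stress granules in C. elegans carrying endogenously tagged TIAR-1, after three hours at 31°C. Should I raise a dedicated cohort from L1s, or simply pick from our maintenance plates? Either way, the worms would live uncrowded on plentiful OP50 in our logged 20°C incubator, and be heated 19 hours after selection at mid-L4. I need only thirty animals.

Best answer: Mixed ages on maintenance plates are the obvious objection, but selecting mid-L4s deals with that.

A subtler issue with anything taken from stock is that its keeping conditions can shape its response long afterwards. Germline reporter stocks are often kept warm, and worms raised at 24°C rarely make large core granules, even while their oocytes respond normally. Picking from such plates would give a false negative.

That requires a warm past, however, and your worms won't have one. Both sources are fed at 20°C throughout, which is the rearing this assay calls for, so a dedicated cohort buys you nothing. Pick from the maintenance plates, wait your 19 hours, and put sealed, seeded plates in the bath, leaving the usual controls at 20°C. Image as soon as they come out.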